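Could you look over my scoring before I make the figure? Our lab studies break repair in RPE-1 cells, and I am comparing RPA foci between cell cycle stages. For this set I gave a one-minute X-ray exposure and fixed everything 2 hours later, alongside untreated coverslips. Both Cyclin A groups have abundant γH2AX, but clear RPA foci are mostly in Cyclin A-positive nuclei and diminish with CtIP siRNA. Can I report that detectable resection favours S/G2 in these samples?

RPA foci form when resection exposes single-stranded DNA, and extensive resection is favoured in S/G2. That preference can be obscured when an expressed nuclease cuts ribosomal DNA for many hours. G1 cells eventually gain RPA too, possibly because repaired sites are cut again, and earlier samples are then needed to reveal the difference.

Your damage was delivered in one minute, with no enzyme present to renew the breaks. Prolonged cutting is therefore absent, and you can proceed with the coverslips you have.

1. Choose one RPA threshold from the untreated controls, allowing for normal S-phase background.
2. Classify nuclei by Cyclin A and score them blind to treatment.
3. Calculate the RPA-positive share of damaged cells in each class.
4. Compare the classes across independent experiments, and show the CtIP depletion alongside them.

The γH2AX staining shows that G1 cells were damaged, and the CtIP result ties the foci to resection. Your reading is sound: 2 hours after irradiation, resection detectable as RPA foci occurs mainly in S/G2.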